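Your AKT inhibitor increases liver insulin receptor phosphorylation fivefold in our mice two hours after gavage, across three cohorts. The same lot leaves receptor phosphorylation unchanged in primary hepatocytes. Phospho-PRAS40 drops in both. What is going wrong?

Most likely nothing is wrong, and you are seeing the expected systemic response to AKT inhibition. Blocking AKT reduces glucose uptake and increases hepatic glucose output, so the pancreas releases more insulin. That phosphorylates the liver insulin receptor, which sits upstream of the block. Cultured hepatocytes have no pancreas to respond, and the fall in phospho-PRAS40 shows the compound is working in both settings.

Not every inhibitor or dose raises the upstream hormone, so confirm it in your mice. The quickest check is to measure glucose and insulin in any plasma saved from those cohorts. Normal glucose alone doesn't rule out high insulin. Otherwise, I'd do the following:

- Fast vehicle and treated mice for about four hours, then sample before dosing and at 30 minutes and one, two and four hours. Expect a marked rise in insulin, usually with higher glucose. C-peptide will confirm increased secretion.
- Give serum-starved hepatocytes 0, 1, 10 and 100 nM insulin for 10 minutes, with and without two hours of inhibitor. Receptor phosphorylation should follow insulin while phospho-PRAS40 stays suppressed by the drug. Wash out the maintenance medium first, since it often contains enough insulin to mask differences.

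If plasma insulin doesn't rise, the next candidate is relief of negative feedback within the liver, which would show up as a stronger receptor response to the same insulin dose in treated hepatocytes. A structurally unrelated AKT inhibitor should reproduce either mechanism, so suspect an off-target effect if it lowers phospho-PRAS40 equally in mice without raising receptor phosphorylation. Also check that groups had the same access to food and were harvested in alternating order, because a recent meal raises receptor phosphorylation.

If the rebound interferes with your study, find the lowest dose that still suppresses phospho-PRAS40 and keep the short fast around dosing. An SGLT2 inhibitor can also blunt the glucose and insulin rise, but needs its own control arm and monitoring for weight loss and ketosis.

Keep using phospho-PRAS40 or phospho-GSK3 beta to judge inhibition. If the compound is ATP competitive, phospho-AKT itself often rises even while the kinase is blocked.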